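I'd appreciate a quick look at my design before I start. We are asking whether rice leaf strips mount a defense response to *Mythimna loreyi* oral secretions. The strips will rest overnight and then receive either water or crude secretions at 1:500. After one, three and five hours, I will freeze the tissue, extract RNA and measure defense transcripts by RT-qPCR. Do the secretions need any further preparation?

Applying crude secretions is the usual approach, and its weakness appears when leaf H2O2 is measured with luminol: they suppress the light and can conceal the burst. That situation calls for dialysis at a 3.5 kDa cut-off.

You are measuring transcripts in extracted RNA, so there is no luminol reaction to disturb. Go ahead with the crude material, which also preserves small elicitors that dialysis could remove. Harvest water controls at every time point, use independent plants as replicates, normalize to stable reference genes, and interpret the expression changes normally.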